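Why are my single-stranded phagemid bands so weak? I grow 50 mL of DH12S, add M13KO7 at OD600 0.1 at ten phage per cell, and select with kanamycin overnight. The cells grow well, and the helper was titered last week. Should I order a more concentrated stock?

Keep your stock and infect more cells. With this pairing, yield follows the number infected initially, so expect several times more by infecting near OD600 0.6. Excess helper adds nothing. Use three phage per cell, which is 3 × 0.6 × 8 × 10⁸ × 50 mL, or about 7 × 10¹⁰ pfu. Infect at the final volume, since later growth will not reliably multiply production and dilution can abolish it. Outcomes differ between labs, so compare both densities at the same phage-to-cell ratio, running digested particles from equal volumes on a gel.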